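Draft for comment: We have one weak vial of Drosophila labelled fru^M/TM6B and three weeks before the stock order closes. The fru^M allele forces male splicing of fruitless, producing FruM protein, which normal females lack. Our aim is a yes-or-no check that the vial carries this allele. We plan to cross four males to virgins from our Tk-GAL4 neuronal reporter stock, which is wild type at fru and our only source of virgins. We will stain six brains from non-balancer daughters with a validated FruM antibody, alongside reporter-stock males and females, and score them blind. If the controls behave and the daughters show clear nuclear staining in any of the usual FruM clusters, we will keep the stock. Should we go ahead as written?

Let's see whether anything besides the allele could make these daughters stain differently from the reporter females. They get half their genome from the questionable vial and carry only one copy of the reporter chromosomes. Neither should produce FruM, because ordinary background variation doesn't override female splicing, and the antibody readout doesn't depend on GAL4. Any staining caused by the reporter itself should also appear in the control females.

Could the mother's wild-type copy of fru hide the allele? The forced splicing acts on the mutant copy's own transcript, so it should yield protein regardless of its partner. I also know, as a matter of fly biology, that the relevant promoter is active in both sexes. One productive copy may give a fainter signal than the control males show, and some clusters may be smaller or absent in a female brain. That would matter if you were scoring only the male-specific Tk neurons or demanding a complete male pattern, but you accept clear nuclear staining in any usual cluster.

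What about sampling the wrong flies? If the label is right, every non-balancer daughter inherits the allele, so six brains are plenty. If the vial is partly contaminated, a positive still shows that the allele is present, which is all you are asking. A male mistaken for a daughter would give a false positive, but fru^M females keep their female external anatomy, so sexing remains easy.

Then there is the cross itself. The allele disrupts female reproductive behavior, but you are bringing it in through males, which should court and breed normally, and the mothers come from an ordinary reporter stock. Taking males also spares the weak vial's females. At 25 degrees, adults emerge in about ten days, and staining and imaging need several more, which fits within three weeks.

None of these worries survives, and your controls already cover failed staining and nonspecific signal. I'm confident this will give you a usable yes or no, so go ahead as written.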